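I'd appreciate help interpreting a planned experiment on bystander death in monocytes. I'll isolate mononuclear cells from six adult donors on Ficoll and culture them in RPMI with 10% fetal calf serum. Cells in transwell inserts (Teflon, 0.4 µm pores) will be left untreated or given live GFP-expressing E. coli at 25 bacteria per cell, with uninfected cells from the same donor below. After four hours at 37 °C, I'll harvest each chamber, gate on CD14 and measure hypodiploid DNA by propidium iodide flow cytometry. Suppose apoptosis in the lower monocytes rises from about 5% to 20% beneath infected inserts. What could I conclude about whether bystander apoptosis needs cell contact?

You could conclude that bystander apoptosis in this system does not require contact with infected cells. If the rise from about 5% to 20% is consistent across your six donors, something that diffuses through the membrane is sufficient to cause it.

That reading depends on the bacteria staying in the insert, since direct infection could also kill the lower monocytes. Here, escape is an unlikely explanation. E. coli cells are roughly 0.5 to 1 µm wide and about 2 µm long, so an intact 0.4 µm membrane holds back nearly all of them. The pore rating doesn't guarantee sterility, but an occasional escapee would not be enough. To account for the result, bacteria would have to reach an extra 15% of the lower monocytes and drive them all the way to DNA fragmentation within four hours. That would require substantial early leakage, because a few stragglers have too little time to multiply, be engulfed and kill that many cells. Leakage on that scale would also show up as GFP-positive monocytes in an unfixed aliquot from the lower chamber.

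The comparison is otherwise well matched. Each donor serves as their own control, and the untreated inserts account for apoptosis caused by isolation, culture and harvesting. Analyse the results as six pairs.

The diffusible signal could come from the infected mononuclear cells, as TNF or soluble Fas ligand would, or from the bacteria, as shed products would. Either source gives the same answer to your question about contact. Contact might still add to the killing in mixed cultures, but you could report that exposure to an infected culture across a membrane raises monocyte apoptosis about fourfold within four hours.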